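On bare giant vesicles that mimic the plasma membrane or the HIV envelope, the antibody fragment 10E8 Fab binds without its target epitope once it carries a membrane-seeking aromatic group. Counting all vesicle signal as target recognition therefore overstates specific binding.

The aromatic group drives this binding, and small-headgroup lipids promote it. Relative to the pure phospholipid POPC, cholesterol and phosphatidylethanolamine increase it, while sphingomyelin and phosphatidylserine reduce it.

Yet these conjugates stain antigen-negative HEK293T cells only at background, at roughly a tenth of the vesicle dose and after washing. The cells' carbohydrate coat may shield their lipids, but the lower dose and washing could also explain the difference.

To measure epitope recognition, include the polymer-bearing lipid DSPE-PEG2000 in the vesicles. It cuts epitope-free binding to the unmodified Fab's background while the conjugates still bind their target.

1. Image epitope-free vesicles with fluorescent conjugated and unmodified protein at your working dose, for example 250 nM for 15 minutes. Divide membrane intensity by background intensity. If both read about 1, skip PEG.

2. If the conjugate binds, titrate 1–5 mol% PEG-lipid. Working levels are 3 mol% in the plasma-membrane mimic (2:2:1 POPC:cholesterol:sphingomyelin), 2–3 mol% in the envelope mimic and 5 mol% in POPC. For each mixture, first try the lowest level that reaches background.

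3. Compare PEG-coated vesicles carrying no peptide, membrane-anchored epitope peptide, or a nonbinding alanine mutant. One peptide per 250 lipids is workable. Accept binding as specific if only the intact epitope gives signal.

4. Include coated, epitope-bearing POPC vesicles as a positive control. Unmodified 10E8 Fab binds these and modestly stains epitope-bearing cells, yet misses its epitope in coated, cholesterol-rich vesicles.

5. Before dismissing bare-vesicle binding as an artifact, image antigen-negative cells with both proteins at the vesicle dose, without washing. If the conjugate stains more strongly than the unmodified protein, PEG is hiding real off-target binding. If it stays at background, bare vesicles overstate binding to those cells at that dose.

Whether this epitope-free binding extends to other proteins with aromatic groups, lipid tails, or hydrophobic dyes or loops isn't established, nor whether it affects small liposomes, supported bilayers or lipid-coated beads. Run the epitope-free check in those cases.

PEG is unnecessary for unmodified 10E8 Fab, and for these conjugates on 2:1 POPC:sphingomyelin, where binding is already selective. Omit PEG when measuring intrinsic lipid affinity, and add it when epitope-free binding obscures the recognition you want to measure.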